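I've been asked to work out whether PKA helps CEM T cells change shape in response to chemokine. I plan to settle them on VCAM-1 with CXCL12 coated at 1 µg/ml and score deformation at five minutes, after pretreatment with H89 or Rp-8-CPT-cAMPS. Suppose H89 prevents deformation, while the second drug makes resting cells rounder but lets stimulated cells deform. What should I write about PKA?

The rounder resting cells are my clue that the antagonist is active. In CEM cells, Rp-8-CPT-cAMPS spares deformation at full CXCL12 yet partly inhibits it under weaker stimulation, so blaming H89's other targets would lose a real PKA contribution. Extra cAMP may outcompete the drug, though that is unproven.

I'll leave the antagonist at 200 µM for 30 minutes and bring the coating down to 0.3 µg/ml. That calls for six conditions: vehicle and antagonist, each on 0, 0.3 and 1 µg/ml CXCL12, all scored at five minutes.

Because the drug changes the starting shape, I must subtract each treatment's own unstimulated score from its stimulated score. Otherwise I could mistake cells that merely began rounder for cells that responded less. I'll call it inhibition only if that difference shrinks while vehicle cells still clearly deform, and I expect some response to remain.

For confirmation, Ht31 disrupts PKA anchoring without competing with cAMP and prevents deformation even at full dose. I'll run it at 20 µM for one hour beside its control, Ht31-P, and prepare all three coatings.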